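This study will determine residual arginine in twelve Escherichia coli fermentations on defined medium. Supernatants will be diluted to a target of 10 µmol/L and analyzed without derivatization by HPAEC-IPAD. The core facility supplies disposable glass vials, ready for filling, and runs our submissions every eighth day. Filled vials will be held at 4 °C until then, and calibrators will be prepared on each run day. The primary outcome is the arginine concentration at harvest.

The samples would age in unwashed glass while the calibrators would not. Such glass can contribute a peak unresolved from arginine, equivalent to about half a µmol/L at filling and 2 to 3 µmol/L a week later. Run-day calibration would leave the growth uncorrected, overstating our target by about a fifth.

We will therefore use polypropylene for all solutions and qualify the containers first, since those magnitudes are not well established. Pure water in each vial type will be injected immediately and after eight days at 4 °C. Its apparent arginine, b, predicts a bias of 100 × b/C percent at true concentration C. Results will be accepted only where C exceeds 20b. Any glass we must use will be soaked in detergent for 12 hours, rinsed thoroughly with pure water and dried at 80 °C, and must still pass the stored blank.

Standards will be repeated regularly to track electrode aging. Uninoculated medium will be run alone and spiked at three levels, with 90 to 110% recovery required. Any medium peak will be checked by an independent separation.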